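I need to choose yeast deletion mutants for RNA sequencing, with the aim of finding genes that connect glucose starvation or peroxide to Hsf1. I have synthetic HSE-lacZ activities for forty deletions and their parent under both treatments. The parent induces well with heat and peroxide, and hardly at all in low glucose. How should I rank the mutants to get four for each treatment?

Your parent barely induces in low glucose, so that half of the ranking would mostly sort noise. HSE-lacZ can report heat and peroxide well while missing a starvation response that tagged Hsp26 or Btn2 would reveal. Those proteins can in turn miss peroxide. The evidence is limited and varies among labs, so establish the pattern in your parent before paying for sequencing.

Tag HSP26 and BTN2 with GFP at their own loci in separate strains, and immunoblot against actin. Using exponential cultures, test all three reporters across a peroxide titration and several hours in 0.05% versus 2% glucose, transferring the controls too. Fold induction is treated signal over matched mock. Starvation induction may be slight, so replicate it.

Give each stress a reporter that rises reliably, and check that mutating its heat shock elements removes the rise, since native promoters also answer to factors such as Msn2. Put that reporter into the deletions and rank them by lost induction relative to the parent. Favor mutants in which a second stress still induces it. Do not require defects in both reporter types, which could empty both shortlists.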